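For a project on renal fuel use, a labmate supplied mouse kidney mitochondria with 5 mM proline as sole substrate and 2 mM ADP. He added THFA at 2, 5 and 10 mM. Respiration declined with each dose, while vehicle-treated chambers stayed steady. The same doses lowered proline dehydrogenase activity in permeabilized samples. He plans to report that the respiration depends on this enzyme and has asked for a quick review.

The inhibitor in these chambers was THFA, tetrahydro-2-furoic acid, which blocks proline dehydrogenase in both mouse kidney and liver mitochondria. Kidney experiments become misleading when they rely on a different compound, S-5-oxo. At 10 mM, that one suppresses proline respiration in liver while sparing it in kidney, so an unchanged trace can be mistaken for independence from the enzyme. Nothing here rests on S-5-oxo, and his straightforward reading is right.

The remaining design is sound as well. Proline was constant, so competition with the inhibitor was comparable across doses. No other fuel was present to conceal or boost the signal. The vehicle chambers account for drift, and the direct assay confirms that the intended target was inhibited.

He should finish the analysis as usual. For each preparation and dose, calculate percent inhibition as 100 × (1 − rate with THFA / rate with vehicle). Plot this against concentration, show the enzyme measurements alongside, and report that proline dehydrogenase supports the respiration under these conditions.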